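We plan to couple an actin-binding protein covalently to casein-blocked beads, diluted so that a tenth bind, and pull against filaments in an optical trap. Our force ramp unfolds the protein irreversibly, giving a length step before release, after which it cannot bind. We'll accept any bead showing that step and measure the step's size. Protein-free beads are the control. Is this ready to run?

**Best answer.** Most people would ask about multiple molecules, but your dilution predicts them on only about 5% of binding beads.

What caught my eye was accepting one event from a surface that might hold protein loosely. Supports can be stickier than assumed: indocyanine green in PTFE tubing can image as a ring, probably because it coats the wall. In reversible binding assays, one-off beads are suspect because a well-anchored molecule should rebind, whereas an adsorbed one probably gets pulled off.

That inference requires a molecule that survives the pull. Yours is spent however well it is anchored, so demanding repeats would discard your real single molecules. Run it as planned, and accept the single events.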